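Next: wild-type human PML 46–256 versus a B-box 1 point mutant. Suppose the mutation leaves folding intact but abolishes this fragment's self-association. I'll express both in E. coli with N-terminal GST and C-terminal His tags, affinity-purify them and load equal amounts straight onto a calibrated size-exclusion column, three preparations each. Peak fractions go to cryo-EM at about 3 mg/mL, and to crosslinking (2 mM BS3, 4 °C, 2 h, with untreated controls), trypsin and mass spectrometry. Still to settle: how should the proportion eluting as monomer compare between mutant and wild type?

If I ended up concluding that this mutation does nothing to self-association, with clean preparations, a well-calibrated column and sensible crosslinking controls, where would I have gone wrong? I'd look at what both constructs share. Nothing in my plan removes the tags, so could a tag be holding the subunits together?

With GST, it would. GST is itself a stable homodimer, with a dissociation constant well below the micromolar concentrations I'd load. My fusion is roughly 50 kDa, so 3 mg/mL is about 60 µM. For the mutant to run mainly as monomer, GST would have to fall apart on the column, and even tenfold or hundredfold dilution is unlikely to achieve that. Three preparations would just reproduce the same dimer.

The later steps wouldn't rescue me. BS3 would capture dimers of both proteins, and the untreated controls would only show that the covalent links need BS3. GST also holds two PML fragments close together, which could produce crosslinks or cryo-EM contacts that free PML would rarely form.

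Could I still see a difference? Wild-type PML contacts might join GST dimers into tetramers or larger assemblies, which the mutant would lose. But those contacts might instead be satisfied within each dimer, leaving the two profiles nearly identical.

So I expect little or no monomer for either protein, even though the mutation works as supposed. The mutant should run mainly as a dimer of roughly 100 kDa, and the wild type as a dimer or larger. I'd cleave off GST, remove it and any uncut fusion, and compare the roughly 25 kDa fragments at matched concentrations, ideally by SEC-MALS with GST alone as a control. Only then should the mutant show more monomer, provided the wild type stays associated at column concentrations. That cleaved material is what I'd take to crosslinking and structural work, bearing in mind that it may be too small for cryo-EM.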